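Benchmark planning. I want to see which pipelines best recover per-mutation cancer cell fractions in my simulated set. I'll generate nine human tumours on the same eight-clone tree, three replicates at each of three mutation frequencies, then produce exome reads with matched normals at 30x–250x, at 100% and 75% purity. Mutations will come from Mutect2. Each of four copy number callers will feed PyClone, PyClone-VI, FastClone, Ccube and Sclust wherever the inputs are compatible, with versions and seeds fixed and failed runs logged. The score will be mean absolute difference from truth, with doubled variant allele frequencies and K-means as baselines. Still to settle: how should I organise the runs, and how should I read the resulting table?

If every run finished cleanly and the table still named the wrong winner, I would look first at scoring, which seeds and failure logs cannot check. Pipelines discard different mutations, and one that drops difficult sites gains an unearned advantage. That could swap close competitors, but scoring a shared set removes it.

Another silent error would be mixing fractions of all cells with fractions of cancer cells. At 75% purity, that costs a clonal mutation 0.25. It is large but easily avoided by converting outputs to one definition and dividing the doubled allele frequency baseline by purity.

Could the single tree or exome design determine the ranking? Different clone spacing or genome-wide data could reorder the methods, but you are asking about this simulated set, where every pipeline faces the same truth. That limits extrapolation without biasing your answer.

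Go ahead, running Mutect2 and each copy number caller once per tumour, depth and purity, then reusing those outputs across compatible methods. Score true somatic mutations shared between pipelines, and report each pipeline's retained fraction, false positives and failures alongside, marking incompatible pairings separately. Calculate error per tumour and compare pipelines and baselines as paired differences within each depth, purity and mutation frequency. Lay out callers as rows and inference methods as columns to see which choice drives the error. The best pipeline for this set is the one that consistently has the lowest error with good coverage, and any that cannot beat the baselines adds nothing on this measure.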